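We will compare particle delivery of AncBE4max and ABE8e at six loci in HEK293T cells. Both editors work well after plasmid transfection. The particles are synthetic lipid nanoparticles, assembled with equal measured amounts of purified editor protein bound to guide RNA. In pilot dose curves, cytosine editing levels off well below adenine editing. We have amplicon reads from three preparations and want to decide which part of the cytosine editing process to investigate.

When human producer cells translate an editor fused to murine leukemia virus Gag, the native Gag codons can limit cargo, and a humanized version should be tested before the enzyme is blamed. Our particles contain measured, purified protein and involve no Gag fusion, so there is nothing to recode.

We will therefore proceed with the standard analysis. We will fit dose curves for each locus, treat preparations as replicates, and tabulate C-to-T products, other substitutions and indels. Follow-up experiments will examine cargo release, uracil repair and deaminase activity.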